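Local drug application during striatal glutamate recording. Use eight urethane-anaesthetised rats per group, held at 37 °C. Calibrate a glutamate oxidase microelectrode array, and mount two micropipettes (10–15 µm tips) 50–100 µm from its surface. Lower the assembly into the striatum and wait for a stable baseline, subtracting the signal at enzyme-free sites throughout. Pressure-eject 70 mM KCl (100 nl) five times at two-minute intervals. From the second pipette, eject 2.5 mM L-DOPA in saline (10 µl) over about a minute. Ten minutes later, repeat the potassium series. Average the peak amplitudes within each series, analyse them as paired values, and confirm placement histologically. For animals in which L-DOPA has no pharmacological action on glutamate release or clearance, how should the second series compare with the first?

The comparison assumes that the electrode samples the same healthy tissue in both series. The 100 nl potassium ejections could dilute extracellular glutamate or deplete release, but each corresponds to a sphere only about 0.3 mm in radius. Such pulses ordinarily give reproducible peaks at two-minute intervals, so any rundown should be modest.

The L-DOPA ejection is a hundred times larger. Ten microlitres is 10 mm³, equivalent to a sphere about 1.3 mm in radius and a substantial fraction of one rat striatum. With an extracellular volume fraction near 20%, it equals the interstitial fluid of roughly 50 mm³ of tissue. Delivered in one minute, within 100 µm of the electrode, it will stretch or tear tissue, flush the extracellular space and reflux along the track. Ions may largely recover in ten minutes, but damaged or displaced terminals will not. Sentinel subtraction can remove much of any direct L-DOPA oxidation current, but cannot correct for lost contact with releasing tissue. Pairing does not help either, because the bolus always precedes the second series.

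The second series will therefore most likely be smaller and more variable even without pharmacological action, mimicking inhibition of release, although the size of the fall cannot be predicted. L-DOPA should instead be delivered in roughly 100 nl, repeated slowly if necessary, with a separate group receiving the same volume of pH-matched vehicle on the same schedule. A drug effect can then be judged against the change in that group.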